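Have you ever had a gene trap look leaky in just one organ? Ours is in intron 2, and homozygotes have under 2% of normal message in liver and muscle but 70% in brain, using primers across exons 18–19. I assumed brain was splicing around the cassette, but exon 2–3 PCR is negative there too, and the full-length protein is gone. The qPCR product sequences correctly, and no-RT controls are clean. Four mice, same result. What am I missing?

My bet is that brain uses an alternative promoter downstream of the trap. That would make a shorter transcript containing exons 18–19 without ever passing through the cassette, which explains both the missing exon 2–3 junction and the missing full-length protein. Dystrophin is the classic example, with Dp71 surviving upstream mutations.

The other candidate is a transcript that starts upstream but skips exon 2 along with the cassette, since your exon 2–3 PCR would miss that too. I would separate them this way:

1. Check annotated transcripts, FANTOM5 CAGE peaks and brain H3K4me3 tracks for a start site between the insertion and exon 18. Look at the human gene too, as its annotation may be fuller. Don't dismiss a peak assigned to an antisense lncRNA, since such a promoter can also drive a sense RNA, possibly non-coding, whose unannotated first exon splices onto the host's remaining exons.
2. Run qPCR at four or five junctions along the gene in wild-type and homozygous brain, with liver for comparison. Use random-primed cDNA and express each junction relative to wild type in the same tissue. An internal promoter should give a step up where the short transcript joins. Alongside, try endpoint PCR from exon 1 to several downstream exons, where a shortened product would reveal skipping.
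3. Do 5′ RACE on homozygous brain, priming just downstream of the step, or from exon 18 if the mapping is unclear. Confirm any new first exon by RT-PCR in both genotypes, which tells you whether it is a normal isoform or something the insertion induced. RACE should also catch a transcript starting inside the cassette.
4. Blot brain with a C-terminal antibody on a gradient gel, keeping the low molecular weight region. An N-terminal antibody or a trimmed membrane could easily have hidden a shorter protein.

For now, describe the allele as eliminating the full-length isoform, and be cautious about interpreting a mild brain phenotype. If you need a complete null, delete a downstream exon shared by all the isoforms, choosing one whose loss shifts the reading frame.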